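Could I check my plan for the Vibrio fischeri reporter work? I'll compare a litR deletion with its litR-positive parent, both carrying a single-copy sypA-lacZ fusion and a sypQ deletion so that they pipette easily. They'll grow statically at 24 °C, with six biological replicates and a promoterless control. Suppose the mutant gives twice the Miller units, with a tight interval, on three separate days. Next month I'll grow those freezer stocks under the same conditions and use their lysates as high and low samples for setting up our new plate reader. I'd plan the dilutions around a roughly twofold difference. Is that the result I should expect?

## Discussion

I am being asked to predict a repeat of the same measurement, using the same stocks and conditions. Three separate days with a tight interval would be good evidence, so I need a specific reason for next month to differ.

Could something other than promoter activity produce the twofold difference? Static Vibrio fischeri cultures can form aggregates that distort optical density and sampling, but the sypQ deletion removes the Syp-dependent cohesion in both strains. The promoterless control addresses background activity, and a single-copy fusion avoids differences in plasmid number. LitR also influences luminescence, but that should not interfere with an absorbance assay on lysed cells. Even a consistent indirect effect of the deletion would still provide useful high and low samples.

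Could a real difference disappear? LitR belongs to the quorum-sensing pathway, so its effect may depend on density, medium and aeration, but those conditions are being repeated. The sypQ deletion might alter the size of the effect relative to an intact strain, yet it was already present when the ratio was measured. A month in the freezer should change nothing important.

That leaves the transfer to the reader. Miller units are normalised for cell density, volume and time, so the raw lysate rates will show the same ratio when they represent equal amounts of cells. A different optical path length affects both samples alike, and the planned dilutions will reveal the linear range.

Yes, I would expect roughly twofold again, with the mutant as the high sample, and I am fairly confident of that. I would go ahead with the dilutions as planned, using the usual normalisation for cell density.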